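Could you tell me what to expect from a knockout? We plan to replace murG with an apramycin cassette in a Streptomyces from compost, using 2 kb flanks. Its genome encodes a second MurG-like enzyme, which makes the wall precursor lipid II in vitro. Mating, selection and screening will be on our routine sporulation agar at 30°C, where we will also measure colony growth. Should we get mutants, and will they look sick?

Most people would ask whether the second enzyme is just a hopeful annotation, but yours catalyses the right reaction.

I would look instead at your use of one medium both to obtain the mutant and to assess it. A cell that has just lost a wall-building gene may fail to found a colony under conditions that suit the established strain perfectly well. Having a backup enzyme doesn't rule this out.

Your sporulation agar could therefore yield only colonies that still carry murG. You would call the gene essential, and never see a mutant that might have grown well on that very agar. For your isolate this is only a suspicion, since the evidence comes from one gene in a related species.

That species is Kitasatospora viridifaciens. Although its MglA can replace MurG, murG deletions aren't recovered on maltose-yeast extract medium (MYM). They can be selected on LPMA, a medium with 20% sucrose, and afterwards grow and sporulate normally on MYM. Nobody knows why.

So divide your mating between routine agar and LPMA, and include a dispensable gene deletion on both. Keep the LPMA candidates on that medium through restreaking and screening, allow up to two weeks for colonies, and confirm by sensitive PCR that no intact murG remains. If your isolate behaves similarly, murG deletions should appear only on LPMA. Move those promptly to sporulation agar, and judge their health there.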